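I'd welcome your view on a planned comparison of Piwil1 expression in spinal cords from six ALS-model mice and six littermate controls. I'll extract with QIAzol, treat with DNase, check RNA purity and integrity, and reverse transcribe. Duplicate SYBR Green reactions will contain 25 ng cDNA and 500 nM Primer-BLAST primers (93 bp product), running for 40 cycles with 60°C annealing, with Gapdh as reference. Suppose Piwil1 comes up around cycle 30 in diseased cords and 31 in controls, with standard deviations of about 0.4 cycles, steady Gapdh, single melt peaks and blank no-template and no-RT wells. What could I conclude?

With Gapdh steady, a one-cycle advance corresponds to about twice as much starting transcript. Standard deviations of 0.4 across six mice per group give a standard error for the difference of about 0.23 cycles, and a 95% interval of roughly 0.5 to 1.5 cycles.

Primer failure could make a transcript seem absent, but both groups amplify consistently. Single melt peaks with blank no-template and no-RT wells support one RNA-derived product and argue against primer dimers or genomic DNA. Imperfect efficiency would change the size only slightly: at 80% efficiency, one cycle still represents 1.8-fold.

Low abundance could also add sampling noise, but this usually becomes serious nearer cycle 35. At cycles 30 to 31 it should be modest, and it is already included in the observed scatter.

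The reasonable conclusion is that Piwil1 mRNA is detectable at a low level in both groups and is about twofold higher relative to Gapdh in diseased cords, with a plausible range of roughly 1.4 to 2.9-fold. This describes whole-cord transcript abundance, leaving open which cells contribute, whether protein rises and whether the change affects disease.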